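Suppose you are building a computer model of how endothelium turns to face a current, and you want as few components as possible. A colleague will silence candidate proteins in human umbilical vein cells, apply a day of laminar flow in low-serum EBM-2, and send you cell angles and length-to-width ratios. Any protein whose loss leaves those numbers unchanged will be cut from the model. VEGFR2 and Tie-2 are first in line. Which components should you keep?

Your rule will keep Tie-2 and wrongly discard VEGFR2. Put those same cells in M199, and VEGFR2 knockdown suppresses the turning and lengthening that it leaves untouched in EBM-2. That holds with equal serum and no growth supplements, so the basal medium is responsible, although nobody knows how. Tie-2 knockdown suppresses both responses either way. So before you prune anything, ask your colleague for control and silenced cells in both media, at identical serum and shear. Keep Tie-2, and enter VEGFR2 in your model as a medium-dependent requirement.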